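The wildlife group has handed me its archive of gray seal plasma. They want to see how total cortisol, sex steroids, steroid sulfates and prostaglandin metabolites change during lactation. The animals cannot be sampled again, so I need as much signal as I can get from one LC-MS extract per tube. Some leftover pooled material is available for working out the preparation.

Simply precipitating could lose whatever is bound to protein, and pretreating with phosphoric acid may deepen the loss. I will therefore add standards and incubate with proteinase K (0.4 mg/mL, 5 mM calcium chloride, 37 °C, 15 minutes). Only afterwards will I precipitate with zinc sulfate and methanol, spin, and apply the supernatant to HLB, adjusted with water to about one-quarter methanol. The enzyme probably frees trapped analytes, but I cannot assume the benefit extends to seals. Raw native peak areas from treated and untreated portions of the leftovers will tell me.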